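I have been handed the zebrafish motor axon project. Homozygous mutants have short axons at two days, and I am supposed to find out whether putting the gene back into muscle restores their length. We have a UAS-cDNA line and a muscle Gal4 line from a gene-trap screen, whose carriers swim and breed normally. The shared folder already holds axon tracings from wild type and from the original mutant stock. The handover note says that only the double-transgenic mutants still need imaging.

First I should find out where that trap landed. If it disrupts a gene that muscle needs, healthy carriers prove little, since losing one copy could still shorten axons in a mutant. The cDNA might then win back considerable length and merely bring the fish level with the original stock, which I would misread as failure.

So I need mutant siblings with one copy of the same Gal4 insertion and no cDNA, labelled and imaged identically. I will calculate rescue as the double-transgenic mean minus their mean, with a confidence interval.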